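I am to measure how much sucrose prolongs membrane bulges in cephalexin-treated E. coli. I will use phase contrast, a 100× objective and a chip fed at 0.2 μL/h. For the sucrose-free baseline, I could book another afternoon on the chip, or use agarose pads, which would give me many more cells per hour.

I would be timing something tenuously attached while liquid passes over it. Handling can break such attachments, leaving a measurement of something else. Cultured intestinal glands, for example, come off their dish in magnesium-free buffer, probably because adhesion needs magnesium, and their loss can inflate apparent hormone secretion.

My vulnerable object is the bulge. Flow can separate it from its cell, ending the growth that would burst it. That probably helps explain why even slow perfusion can extend lifetimes. Against pads, I would mistake this extension for protection by sucrose.

I will book the chip, keeping the rate, drug and medium switch identical and omitting only sucrose. In both arms I will record detachment as a separate outcome, report its frequency, and show lifetimes with and without detached bulges.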